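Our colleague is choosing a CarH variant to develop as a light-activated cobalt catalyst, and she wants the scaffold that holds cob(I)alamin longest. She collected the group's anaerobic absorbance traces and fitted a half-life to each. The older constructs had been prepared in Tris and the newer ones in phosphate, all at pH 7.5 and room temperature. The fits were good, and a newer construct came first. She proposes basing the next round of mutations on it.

Each trace comes from a protein and its surrounding solution together, and the fitted rate includes both contributions. Because CarH-bound Co(I) decays to Co(II) faster in Tris than in phosphate, the newer constructs had an advantage unrelated to their mutations. Good fits cannot separate the two influences, so the ranking should not yet guide any design.

She should exchange every candidate thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and remeasure with identical temperature, degassing and illumination. Diluting the old stocks tenfold would leave a tenth of their Tris behind. For exponential decays at 388 nm, she can fit A(t) = A∞ + ΔA·exp(−kt) and rank by ln(2)/k, checking that Co(II) grows at 475 nm.

She should also run the leading candidate in Tris at matched pH and ionic strength, to see how much of its lead the buffer could explain. Rescaling the old values will not work, because the evidence is narrow and no general correction factor exists. The scaffold should be chosen from the common-buffer ranking.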